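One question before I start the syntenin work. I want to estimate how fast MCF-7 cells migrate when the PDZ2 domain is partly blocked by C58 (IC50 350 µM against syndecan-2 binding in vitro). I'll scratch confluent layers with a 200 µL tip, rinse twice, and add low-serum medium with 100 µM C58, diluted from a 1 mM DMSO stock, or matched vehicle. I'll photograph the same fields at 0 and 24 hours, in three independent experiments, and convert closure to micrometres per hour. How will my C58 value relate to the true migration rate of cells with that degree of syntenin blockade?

The dilution determines what these cells will experience. Reaching 100 µM from a 1 mM stock is a tenfold dilution, so the medium will contain 10% DMSO, roughly 1.4 M. MCF-7 cells generally tolerate about 0.1 to 0.5%. At 10% for 24 hours, especially in low serum, osmotic stress and membrane and cytoskeletal disruption should largely stop movement and cause rounding, detachment and substantial death. The matched vehicle will suffer the same damage, but comparing two nearly immobile cultures cannot recover the rate of healthy cells.

Proliferation can ordinarily inflate scratch closure, although low serum limits this, and it would be negligible beside the solvent injury. The degree of blockade is also modest. A simple inhibition curve gives roughly 100/(100 + 350), or 22%, and the intracellular value may differ. That limits the expected drug effect without explaining a collapse in both groups.

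The C58 value will therefore fall far below the true migration rate for that degree of syntenin blockade. It will probably be near zero, or negative if the edges retract, and the vehicle value will look much the same. The remedy is a 100 mM stock, giving 0.1% DMSO, or at least 20 mM, giving 0.5%, if solubility is limiting. C58 should be confirmed to stay dissolved in the medium, and an untreated group and a 24-hour viability check should accompany the matched vehicle. The speed of each edge is then the decrease in gap width divided by twice the elapsed time.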